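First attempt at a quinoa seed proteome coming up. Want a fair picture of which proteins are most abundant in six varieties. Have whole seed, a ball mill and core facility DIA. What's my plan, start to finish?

I'd use a total SDS extraction, SP3 digestion and DIA, then rank proteins by a size-corrected intensity. Extraction matters most, because mild buffers under-represent storage proteins.

- Take four independent seed samples per variety, ideally from separate plants or plots. Replicates from one bag describe only that lot.
- Mill about 2 g of each, chilled with liquid nitrogen, in 30-second bursts at 25 to 30 Hz.
- Wash 30 mg of flour with cold methanol, then acetone, to reduce saponins and oil.
- Extract in 1 mL of 4% SDS, 100 mM Tris at pH 8 and 10 mM DTT for five minutes at 95 °C. Sonicate, spin, re-extract and pool.
- Measure protein with an assay tolerant of both SDS and DTT, then alkylate 50 µg with 30 mM iodoacetamide for 30 minutes in the dark.
- Clean up by SP3 and digest overnight at 37 °C with trypsin/Lys-C at 1:50. S-Trap is equally good if your core prefers it.
- Randomise the runs, with a pooled sample every six to eight injections. Ask for a test load, since storage peptides can saturate the detector.
- Search in DIA-NN or Spectronaut against the quinoa proteome plus contaminants at 1% FDR.
- Rank by iBAQ as a share of the total, and compare varieties using MaxLFQ values and limma.

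Expect 11S globulins near the top. Report families as well as individual proteins, because close relatives share peptides, and treat the rankings as approximate, especially for small 2S albumins.

Pilot one sample first, running the extract and leftover pellet on a gel to check that extraction is essentially complete.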